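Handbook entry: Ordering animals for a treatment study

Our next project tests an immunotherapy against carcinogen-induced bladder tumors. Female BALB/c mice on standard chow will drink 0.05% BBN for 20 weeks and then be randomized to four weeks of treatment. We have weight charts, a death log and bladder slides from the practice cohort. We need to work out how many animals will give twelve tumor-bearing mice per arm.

1. Settle the model before ordering. These females mainly develop invasive urothelial carcinoma of the renal pelvis or ureter. Expect it in nearly nine in ten evaluable mice by weeks 17–20, and bladder cancer in a fifth or fewer. For a bladder therapy, order C57BL/6 males.

2. If you keep the females, target upper tract disease and finish near week 17. Perhaps a third could die before the proposed randomization.

3. Reread the death log with upper tract cancer as the leading, unconfirmed explanation, because bladder slides cannot reveal it.

4. Specify one chow, because a purified diet can shift tumors toward the bladder.

5. Run a pilot, since these estimates rest on limited evidence. Track weight, posture, hematuria and drinking from the first month. Section both renal pelves, both whole ureters and the bladder, including those of mice found dead.

6. Divide twelve by the fraction of starting pilot mice alive with the intended tumor at your chosen enrollment week. Order that many per arm, plus a margin for losses during treatment.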